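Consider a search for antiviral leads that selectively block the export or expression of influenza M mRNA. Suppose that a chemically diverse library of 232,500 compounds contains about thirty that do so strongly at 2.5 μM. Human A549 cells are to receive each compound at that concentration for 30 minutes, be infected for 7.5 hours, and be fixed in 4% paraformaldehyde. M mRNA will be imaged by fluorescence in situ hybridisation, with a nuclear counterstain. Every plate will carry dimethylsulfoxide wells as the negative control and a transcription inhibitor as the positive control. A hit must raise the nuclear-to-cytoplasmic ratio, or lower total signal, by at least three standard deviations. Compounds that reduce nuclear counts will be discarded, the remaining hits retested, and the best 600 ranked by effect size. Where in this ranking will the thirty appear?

Let's follow the M mRNA. The virus must enter, escape an acidified endosome and deliver its genome to the nucleus. Its polymerase then steals caps from host transcripts, and the resulting message must survive and be exported before we image it. Our compounds are present before all of this.

Total signal therefore falls if we block entry, acidification, nuclear import, viral polymerase or host transcription, or simply deplete ATP. The nuclear-to-cytoplasmic ratio rises with general export blockade, delayed infection or cell rounding. Our positive control is itself a nonselective compound that scores strongly.

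Do the filters remove these? Nuclear counts catch cell loss, but many poisoned cells remain attached at eight hours. Retesting removes noise, while these unwanted effects reproduce well.

Now we size the competition. Thirty compounds are 0.013% of the library. If, as a rough assumption, 0.2–1% disturb those other steps, we have about 460–2,300 competitors. Many can nearly abolish the signal, so even a strong selective inhibitor has no advantage in effect size. Ranking the ratio separately would help export blockers, but would still mix them with general ones.

We should expect the thirty to be scattered among nonselective hits, with some probably below the cutoff. They can make up at most 5% of the 600. Before trimming the list, we should counterscreen confirmed hits for bulk poly(A) RNA, a short-lived host transcript and other viral mRNAs, add compounds after entry, and rank by selectivity for M.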